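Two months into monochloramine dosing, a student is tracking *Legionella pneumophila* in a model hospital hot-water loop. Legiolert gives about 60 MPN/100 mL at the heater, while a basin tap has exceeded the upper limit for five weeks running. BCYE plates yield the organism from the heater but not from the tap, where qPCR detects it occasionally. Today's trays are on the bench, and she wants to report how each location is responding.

**1. The heater's trays agree with its plates. Can she therefore trust the tap's trays?**

No. Other bacteria can make wells brown or cloudy, and one may colonize a single fitting while the heater gives true positives. Repeated saturation with negative plates and occasional qPCR detections suggests this.

**2. What must she do before clearing the bench?**

She must pick positive wells of both sizes at random from every tray, sample them under BSL-2 containment, and test them by species-specific PCR. If all n confirm, she reports the MPN and n, with 95% confidence that the true-positive fraction is at least 0.05^(1/n). For five wells, that is only 55%.

**3. Suppose most tested wells from the tap fail. What can she report?**

She can test its remaining positives and look up a new MPN from the confirmed large and small wells, or list the tray as unquantifiable. She cannot scale down the original value, which is a lower bound on a nonlinear scale. The failures establish neither absence nor successful dosing, and only confirmed counts can show a response.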